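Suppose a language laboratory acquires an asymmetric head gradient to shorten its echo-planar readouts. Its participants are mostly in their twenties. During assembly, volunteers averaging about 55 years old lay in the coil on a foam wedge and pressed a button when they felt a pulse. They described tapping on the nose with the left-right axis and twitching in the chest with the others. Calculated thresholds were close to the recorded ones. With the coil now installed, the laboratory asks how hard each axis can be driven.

A button press occurs when the changing field excites a nerve, so the recorded amplitude depends on whose nerve it is and where it lies. For the axis that stimulates the face, both dependencies are steep. Moving the head one centimeter footward can add roughly 20 mT/m, and age raises this threshold more than the others.

Both effects point the wrong way for this laboratory. Its volunteers were decades older than its participants, and their heads probably lay too far out, since shoulders prevent the opposite error. The true left-right threshold could be a third or more below the recorded one. Matching calculations, agreement on the other axes, and a 20% margin cannot be relied on to cover this.

The remedy is to measure that axis in the scanner before the others. Recruit 20–30 people of the intended ages, because individual thresholds span more than a factor of two and the original volunteers would bring their age bias with them. Place each in the real RF coil, as deep as anyone will be scanned, and read the distance from glabella to isocenter on a localizer. For several rise times, raise the amplitude to first sensation, narrow it down in small steps, and record the site. Do the same 2 and 4 cm footward.

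Next, fit every felt and unfelt outcome, including those from people who never respond:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

The variables τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and axial offset. The amplitude that half of people feel is

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Set limits below its value for young adults at full depth. Deliberate footward placement can recover performance, although distortion and lost resolution become limiting past about 2 cm.

The sizes quoted here derive from a single coil, and anatomy may also contribute. The repeated positions reveal how sensitive your own coil is.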